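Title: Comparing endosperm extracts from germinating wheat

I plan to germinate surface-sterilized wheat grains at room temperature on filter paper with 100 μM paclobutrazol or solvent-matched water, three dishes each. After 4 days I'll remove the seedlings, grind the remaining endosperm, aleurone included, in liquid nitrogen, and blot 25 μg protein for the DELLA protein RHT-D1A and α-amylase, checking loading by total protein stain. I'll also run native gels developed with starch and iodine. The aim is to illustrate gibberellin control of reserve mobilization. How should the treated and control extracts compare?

The embryo supplies gibberellin to the aleurone, where it triggers DELLA destruction and α-amylase synthesis. Paclobutrazol blocks ent-kaurene oxidase, and because the embryo stays attached for four days, the treatment acts on the source of that signal.

Paclobutrazol can also inhibit other cytochrome P450s, including those involved in sterol synthesis and abscisic acid breakdown. At 100 μM, some contribution is plausible, but retained abscisic acid would push amylase in the same direction. General poisoning would have to disable the aleurone to explain the result, whereas cereals at such doses typically remain alive and dwarfed. The solvent is matched, and rinsed-off sterilant affects both groups equally. Rescue with added GA3 would confirm specificity.

The starch and iodine stain responds to any starch breakdown, including that by the abundant β-amylase already stored in wheat grain. This could leave bands in treated lanes, but β-amylase leaves a dextrin that still stains reddish, while α-amylase gives clear zones. The immunoblot also distinguishes them. The native extraction buffer should contain calcium and omit EDTA, since α-amylase needs bound calcium.

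Grinding mixes a thin living aleurone with abundant storage protein and releases proteases, which are more plentiful in controls. This could weaken the DELLA band and exaggerate its loss, so the blot aliquot should go straight from frozen powder into hot SDS buffer. Dilution limits sensitivity but should not reverse the comparison.

Treated extracts should therefore show more RHT-D1A, at roughly 65–70 kDa, less α-amylase, at roughly 42–45 kDa, and weaker starch clearing, alongside shorter seedlings. Controls should show strong amylase and faint or undetectable DELLA. Even the treated DELLA band may be modest, and some residual amylase is expected because gibberellin depletion is incomplete. This pattern would illustrate gibberellin control of reserve mobilization as intended.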